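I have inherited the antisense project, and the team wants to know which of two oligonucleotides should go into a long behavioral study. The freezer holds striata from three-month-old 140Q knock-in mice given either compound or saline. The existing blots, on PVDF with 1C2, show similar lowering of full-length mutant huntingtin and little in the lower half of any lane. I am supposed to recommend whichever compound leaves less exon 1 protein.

I cannot rank these compounds until I can see the fragment in saline animals. At endogenous levels, 1C2 may overlook it despite all those glutamines, and PVDF may lose it while retaining longer huntingtin. Full-length lowering is no substitute, since incomplete splicing supplies exon 1 protein from a separate transcript.

After confirming that our allele carries the epitope, I will repeat the blots with mEM48 on nitrocellulose, titrating from 1:50. I will sonicate in RIPA with protease inhibitors, load whole lysate on 4-12% Tris-glycine, and transfer the stack too. Because mEM48 also sees aggregates there, I can check whether soluble protein has merely shifted upward.

My band should be around 50 kDa, though Tris-acetate could put it around 100. An exon 1 transgenic lysate with a similar repeat will locate it, and wild type will expose any IgG heavy chain at that height.

Not every lab finds the same thing, so I will first try both antibodies and membranes on saline samples. Then I will compare unsaturated, loading-normalized fragment signals against saline and make my recommendation.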